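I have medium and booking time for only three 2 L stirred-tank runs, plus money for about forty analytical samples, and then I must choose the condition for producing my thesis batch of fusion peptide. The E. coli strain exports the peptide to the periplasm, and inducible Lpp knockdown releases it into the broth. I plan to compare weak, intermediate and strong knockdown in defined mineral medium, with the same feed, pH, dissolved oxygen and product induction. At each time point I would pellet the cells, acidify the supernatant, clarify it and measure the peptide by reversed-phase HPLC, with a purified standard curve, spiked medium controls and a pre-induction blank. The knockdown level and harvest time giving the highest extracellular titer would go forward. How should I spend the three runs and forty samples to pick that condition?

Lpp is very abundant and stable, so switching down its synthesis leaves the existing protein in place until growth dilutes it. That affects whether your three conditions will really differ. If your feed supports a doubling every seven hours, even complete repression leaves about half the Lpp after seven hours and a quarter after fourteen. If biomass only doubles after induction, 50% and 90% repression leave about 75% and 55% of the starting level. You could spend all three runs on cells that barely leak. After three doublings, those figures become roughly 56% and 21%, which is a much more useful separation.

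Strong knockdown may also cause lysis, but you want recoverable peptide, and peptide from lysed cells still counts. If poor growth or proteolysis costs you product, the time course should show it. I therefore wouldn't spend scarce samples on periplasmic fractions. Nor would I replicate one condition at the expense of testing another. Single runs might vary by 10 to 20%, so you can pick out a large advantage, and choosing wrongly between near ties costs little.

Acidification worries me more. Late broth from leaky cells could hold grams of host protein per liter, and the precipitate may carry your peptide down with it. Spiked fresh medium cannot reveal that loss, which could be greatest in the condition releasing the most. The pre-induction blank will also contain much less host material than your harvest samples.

There is also the question of whether the peptide is free in the broth at all. An outer membrane that has lost its anchors tends to bleb, packaging periplasmic protein into vesicles that stay in the supernatant when cells are pelleted. Acid may bring those down without opening them. A spike added even to late broth would remain outside them, so good recovery could coexist with a large loss of real product, especially under strong knockdown.

I would therefore make a Tricine gel the primary assay, loading untreated supernatant heated in SDS, which dissolves membranes, beside a dilution series of purified peptide. Run each level once, starting knockdown about three doublings before you want release. A pre-induction sample and six production samples per run take 21 analyses, and standards take ten. Put the last nine into HPLC on three of those production samples from each run, including the latest. A clear band with little HPLC signal would point to failed recovery. Pick the condition and harvest window by the gel, and use HPLC only where it agrees.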